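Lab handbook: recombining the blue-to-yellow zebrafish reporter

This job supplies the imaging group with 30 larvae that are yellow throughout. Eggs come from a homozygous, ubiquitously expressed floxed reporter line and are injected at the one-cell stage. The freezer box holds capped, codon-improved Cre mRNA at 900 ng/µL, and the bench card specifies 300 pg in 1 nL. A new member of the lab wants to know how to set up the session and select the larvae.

A hasty correction of the card to 1 ng would more than triple a dose that already works. Picogram amounts fall short when TAT-Cre protein is injected, probably because it is never replenished. This box holds mRNA, which the embryo translates repeatedly, so follow the card.

1. Mix one volume of stock with two volumes of RNase-free water on ice. This gives 300 ng/µL, or 300 pg per nL, while protecting the RNA.
2. Calibrate the drop to 1 nL, because the volume sets the dose.
3. Inject about 80 embryos at the one-cell stage. Expect roughly half to end up both healthy and completely converted, which covers the 30 required with some to spare.
4. Keep uninjected and mock-injected siblings, so that poor eggs or needle damage are not blamed on the RNA.
5. At four days, select healthy larvae with even yellow fluorescence and no blue. Both channels matter, because mosaics also show yellow. Record the yield, since RNA batches can vary.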